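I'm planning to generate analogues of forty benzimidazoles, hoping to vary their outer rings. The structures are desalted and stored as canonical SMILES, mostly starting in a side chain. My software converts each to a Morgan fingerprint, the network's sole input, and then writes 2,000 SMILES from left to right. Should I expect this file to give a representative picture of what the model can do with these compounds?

Best answer: Stray counterions would be most people's first suspect, but you have removed them.

What catches my eye is that the part you want changed is written ahead of the part you want kept. With generators trained on aligned, randomised string pairs, that can cost you core-preserving analogues, probably because they copy the beginning of the input and modify its later atoms. For those models, you would move the core to the front.

Such copying requires the network to see the input's order, though, and yours never does. A Morgan fingerprint records atom neighbourhoods and is identical however the same molecule is written. Your decoder works left to right, but has no input opening to imitate.

So yes, expect representative output, within sampling variation. Submit the canonical file as it stands.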